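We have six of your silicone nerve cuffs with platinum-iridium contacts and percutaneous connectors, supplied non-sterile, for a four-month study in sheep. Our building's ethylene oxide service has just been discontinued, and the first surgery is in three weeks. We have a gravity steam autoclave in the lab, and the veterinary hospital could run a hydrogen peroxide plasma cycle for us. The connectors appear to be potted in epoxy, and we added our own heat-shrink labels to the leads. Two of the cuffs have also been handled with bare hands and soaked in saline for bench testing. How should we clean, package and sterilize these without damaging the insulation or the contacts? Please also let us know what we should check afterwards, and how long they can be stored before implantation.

I'd use the hydrogen peroxide plasma cycle. Silicone and platinum-iridium tolerate steam, but the epoxy and labels may not. Confirm connector compatibility with the hospital, and process one bench-tested cuff this week as a trial.

1. Record impedances in saline. Remove the labels, which trap soil and may not be implant grade, and label the pouches instead.
2. Wearing gloves, soak all six in enzymatic detergent as directed, giving the handled pair two washes, since sterilization won't remove residues or endotoxin. Avoid scrubbing the contacts or sonicating.
3. Rinse three times in deionized water, finishing with endotoxin-free water, then briefly in 70% isopropanol. Dry for 24 hours, as moisture aborts the cycle.
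4. Double-pouch individually in Tyvek with indicators and no paper, leaving connectors uncapped and leads loosely coiled.
5. Run with a biological indicator, and allow a few days before implantation.

Inspect the trial cuff under magnification for cracks or lifting, then check continuity, isolation between contacts and 1 kHz impedance. Investigate shifts beyond about 20 to 30%, after clearing bubbles. Clean and resterilize it afterwards.

Intact pouches kept dry typically last six months, subject to hospital policy. If plasma proves unsuitable, outsource ethylene oxide, or trial steam on one cuff in an autoclave pouch at 121°C for 30 minutes.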